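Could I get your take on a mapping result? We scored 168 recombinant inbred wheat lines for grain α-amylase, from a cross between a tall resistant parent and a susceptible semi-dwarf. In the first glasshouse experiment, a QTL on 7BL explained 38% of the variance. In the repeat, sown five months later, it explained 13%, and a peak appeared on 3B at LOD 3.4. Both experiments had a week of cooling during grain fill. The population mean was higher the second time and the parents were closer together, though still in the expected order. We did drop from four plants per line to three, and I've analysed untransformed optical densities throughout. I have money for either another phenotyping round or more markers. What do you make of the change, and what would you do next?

I'd spend the money on phenotyping. The 7BL QTL is probably real, since it appeared twice and fits a known late maturity α-amylase (LMA) region. The 3B peak is provisional, as LOD 3.4 is probably near your threshold.

I'd consider these explanations, in order:

- The environment changed expression, especially if the repeat was warmer. Cooling after warm growth can amplify LMA even in tall lines with 7B resistance, which could raise the mean, bring the parents closer and leave more of the variation to other loci. This may not hold everywhere, so check whether the resistant parent rose and whether the weeks before cooling were warmer. Cooling may also have caught lines at different stages, or sprouting or immature grain may have added background amylase. Inspect retained grain, and compare glasshouse logs with anthesis dates.
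- The assay compressed the high values. If the susceptible parent was near the top of the standard curve, dilute and reassay some high samples. Wider separation would justify rerunning the retained material.
- Sampling noise contributed, and 38% may have been an overestimate. Dropping to three plants raises the sampling variance of a line mean by only a third, too little to explain this alone.

Before spending anything, convert the optical densities using each plate's standards, log transform if the residuals are skewed, and analyse both experiments together with plate effects and a QTL by experiment term. Compare the 7BL allele effects, since percentage explained can fall simply because other variation grew. Retest 3B with 7BL as a cofactor and a threshold from 1,000 permutations. Also fit Rht genotype, or height as a proxy, because semi-dwarfing alleles tend to suppress expression, and see whether 3B survives adjustment for flowering date.

Then grow all 168 lines in the first experiment's season, with four to six plants each in randomised blocks and both parents in every cooling batch. Add Hartog and Janz, which normally stay low after cooling, plus uncooled sets of all four controls to see which ones rise. Tag spikes and start cooling at a consistent stage, usually around 25 to 30 days after anthesis. If 3B matters to you, split the replicates across both seasons, since it may show only under stronger induction.

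I'd only favour markers if either region has gaps above about 20 cM, and a few targeted KASP assays would cover that cheaply.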